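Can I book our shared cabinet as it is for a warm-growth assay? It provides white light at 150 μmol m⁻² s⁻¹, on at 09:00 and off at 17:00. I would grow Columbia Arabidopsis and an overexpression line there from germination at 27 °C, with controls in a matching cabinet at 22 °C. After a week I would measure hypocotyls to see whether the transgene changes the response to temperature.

Yes, those settings suit the job.

Bright white light is a problem when seedlings are warmed from germination in continuous light or long days. There it can nearly erase the extra elongation, leaving very little response for a transgene to reduce. Your lamps, however, are on for eight hours. With that day length, Columbia responds strongly from germination even at your intensity. Expect warm hypocotyls about three times as long as the cool ones after seven days. You have no reason to dim the cabinet or add a cool period first.

Sow both genotypes side by side on replicate plates. For each, report the absolute lengths and the percent increase, which is 100 × (warm − cool)/cool. Then test whether the temperature effect differs between genotypes. The usual wild-type pilot will give you the exact size of the response under your lamps.

Describe whatever the transgene does as a short-day result, since it may behave differently on another schedule. Go ahead and book the cabinets with their present settings.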